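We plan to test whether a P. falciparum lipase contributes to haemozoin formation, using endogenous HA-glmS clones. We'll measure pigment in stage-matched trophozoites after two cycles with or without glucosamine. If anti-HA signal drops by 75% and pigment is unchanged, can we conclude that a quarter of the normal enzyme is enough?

Your word "normal" refers to parasites whose gene has already been altered. Adding a control element can shift the level from which depletion starts, and a percentage tells you nothing about that starting point.

If your untreated clones began at 2.5 times the parental level, treatment would leave about 63% of normal, and you would greatly overstate how little lipase suffices. HA-glmS insertion alone can cause a rise of that size, though why, and how often, is unknown.

Before drawing your conclusion, measure pigment and lipase in both the unmodified parent and the clones, with and without glucosamine, in three biological replicates. Use a native-protein antibody or targeted mass spectrometry, because the parent is invisible to anti-HA. Divide the treated clones' normalised level by the untreated parent's, and quote that fraction. Until then, claim only a 75% reduction from the untreated tagged line.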